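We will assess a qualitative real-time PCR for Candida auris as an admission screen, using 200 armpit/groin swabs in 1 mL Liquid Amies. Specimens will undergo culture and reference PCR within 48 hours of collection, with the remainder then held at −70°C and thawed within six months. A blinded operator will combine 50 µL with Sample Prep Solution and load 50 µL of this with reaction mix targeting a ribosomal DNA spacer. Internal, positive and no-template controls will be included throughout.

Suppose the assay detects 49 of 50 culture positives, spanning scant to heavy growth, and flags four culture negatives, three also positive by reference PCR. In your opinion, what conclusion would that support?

The target begins inside yeast cells released from the swab into Amies. Culture and reference PCR sample that suspension first, while the evaluated assay receives it after freezing, so DNA loss could disadvantage weak specimens. However, the cell wall protects the DNA during the short hold, and nuclease activity is negligible at −70°C. Thawing may kill or rupture some cells, but their DNA stays in the tube, and direct testing discards no supernatant. Substantial degradation would erase scant positives preferentially, yet only one positive was missed overall.

Next, just 5% of the original volume is withdrawn, and only part of that is loaded. The multicopy target helps once a cell is captured and lysed, but a sparse or clumped specimen may contribute none. This would readily explain the miss if its growth was scant.

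At detection, the four extra signals could represent contamination or nonspecific amplification. Three were also positive by reference PCR before storage, which favours real DNA from dead cells or cells missed by culture. The fourth remains unresolved.

The results support the assay as a sensitive and specific admission screen for these swabs. Against culture, sensitivity is 98% (49/50, with a 95% interval of roughly 89–100%) and specificity is 97.3% (146/150, roughly 93–99%). The three corroborated discordants should be reported separately, as evidence that culture probably understates specificity. Storage does not undermine the conclusion, since it could have cost at most one of the 50 culture positives.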